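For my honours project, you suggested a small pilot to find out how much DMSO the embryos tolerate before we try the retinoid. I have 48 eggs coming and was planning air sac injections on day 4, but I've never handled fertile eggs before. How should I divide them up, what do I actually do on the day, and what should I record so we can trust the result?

Expect about 40 live embryos, and randomise them into five groups of eight: uninjected, saline, and 1, 5 or 15 µl DMSO, each made up to 50 µl with sterile saline.

- Incubate eggs on their sides at 37.5°C and 55% humidity, with turning. Practise on shop eggs meanwhile.
- On day 4, candle, keep eggs with red vessels and pencil around the air sac.
- Wipe the blunt end with 70% ethanol, pierce it and inject warmed solution about 3 mm in, above the membrane.
- Tape the hole and lay each egg on its side before starting the next. Even a few minutes upright may add deaths, probably because the embryo floats just beneath the DMSO. Return eggs, still horizontal, within 15 minutes.
- Candle daily until your planned retinoid endpoint, recording deaths, leaks and temperature, then score weight, stage and abnormalities blind.

Choose the lowest amount that dissolves your retinoid and matches saline for survival and growth. Eight eggs only reveal large effects, and if several saline embryos die, fix your technique and repeat.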